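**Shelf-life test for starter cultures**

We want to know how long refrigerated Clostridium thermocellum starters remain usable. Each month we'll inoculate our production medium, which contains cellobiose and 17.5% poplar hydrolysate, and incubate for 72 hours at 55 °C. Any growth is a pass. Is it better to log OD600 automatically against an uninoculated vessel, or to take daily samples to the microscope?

**Best answer**

Your logger would see the medium as well as the cells, while its reference lacks the one ingredient able to transform that medium. When a process erodes its own background, real gains look smaller. This happens in silk and tissue-matrix gels, where crosslinking reagents dim the matrix's natural fluorescence, possibly by oxidation, and crosslinking can read negative.

For you, the bacteria are the reagents and hydrolysate colour is the background. An old starter that revives weakly could fail, making your shelf life too short.

Use the microscope. C. thermocellum can lighten poplar hydrolysate enough to fall below zero against a co-incubated blank, so a flat log doesn't show that nothing grew. Count in a chamber immediately after inoculation and then daily, and pass any starter whose numbers rise beyond replicate scatter. If you prefer OD, blank each sample with its own supernatant and check that method against counts. Record failures as "no growth within 72 hours", since inhibited cultures can start much later.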